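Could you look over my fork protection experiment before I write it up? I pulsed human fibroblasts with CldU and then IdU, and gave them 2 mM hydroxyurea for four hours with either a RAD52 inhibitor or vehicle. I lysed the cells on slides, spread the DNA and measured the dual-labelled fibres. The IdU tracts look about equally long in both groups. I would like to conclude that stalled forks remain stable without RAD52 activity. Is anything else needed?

Repeat the experiment with an S1 nuclease digestion before spreading. A tract stains at full length as long as one labelled strand survives, and RAD52 inhibition appears to leave reversed forks with only one nascent strand resected. S1 removes the survivor, making the loss measurable.

Set up vehicle and inhibitor in hydroxyurea, each with and without 50 µM mirin to inhibit MRE11, plus unstalled controls. Permeabilise the attached cells for 5–10 minutes in cytoskeletal buffer containing 0.5% Triton X-100. Wash with PBS, then S1 buffer (30 mM sodium acetate, 10 mM zinc acetate, 50 mM NaCl, 5% glycerol, pH 4.6). Give paired dishes 20 U/mL S1 or buffer alone for 30 minutes at 37°C. Wash with S1 buffer, then 0.1% BSA in PBS, and scrape, pellet and spread.

Compare IdU lengths with identically digested vehicle controls. Shortening that needs S1 and is rescued by mirin supports hidden degradation. Because S1 also cuts gaps, confirm nascent strand exposure by non-denaturing IdU staining. The fibre evidence is limited, so establish the effect size in your line.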